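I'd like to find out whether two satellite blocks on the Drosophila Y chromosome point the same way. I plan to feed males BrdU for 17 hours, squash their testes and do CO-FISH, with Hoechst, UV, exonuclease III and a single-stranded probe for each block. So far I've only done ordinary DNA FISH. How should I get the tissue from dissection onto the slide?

Your answer depends on one treatment being the only thing that marks a strand for removal, yet the DNA must pass through a reactive fixative first. Treatments often alter more than their intended target, and what they create gets attributed to the sample. In mass spectrometry, some natural products shed a methyl group they never had, probably because the measuring collisions rearrange them.

For you, acid probably supplies unintended breaks, letting the exonuclease digest either strand. Probes could then bind both sisters, making a uniformly oriented block look mixed.

So don't carry over the usual 45% acetic acid fixative, which can give BrdU-independent signal even after a few minutes. Swell the testes in 0.5% sodium citrate for 5–10 minutes, then fix for 4–5 minutes in 13% acetic acid/4% formaldehyde. Squash, freeze in liquid nitrogen, remove the coverslip and dehydrate in ethanol. The recipe comes from rDNA work, so take unlabeled testes through everything with your satellite probes, and confirm that they are essentially blank.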